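In the mouse placenta, a fluorescent label meant for vessel lining also lights up trophoblast, the tissue bordering maternal blood. Trophoblast probably expresses the gene that drives the label, and maternal spaces can consequently be mistaken for fetal vessels.

In Listeria, strains that have gained or lost marker genes can give another serotype's PCR pattern while retaining their own antigens. Both identifiers seem exclusive until they meet a population outside their original validation.

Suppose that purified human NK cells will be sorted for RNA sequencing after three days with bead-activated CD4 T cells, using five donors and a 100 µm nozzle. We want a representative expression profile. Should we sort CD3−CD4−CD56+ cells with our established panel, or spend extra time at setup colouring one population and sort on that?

The panel assumes, as the vessel label and PCR do, that its markers keep their meaning in unfamiliar material. Here they spread to a second population: about 6–40% of NK cells can acquire CD3 from T cells, and many become CD4-dim. The sorter would discard them, probably removing the very cells whose transcripts reflect contact.

Take the second route. Verify NK purity, label with 5 µM CFSE for 10–15 minutes at room temperature, and quench and wash before mixing. Include unlabelled NK cells to check for dye effects. Separate conjugates with EDTA and pipetting, then sort live CFSE-positive singlets, confirming CD56 without excluding CD3-positive or CD4-dim events.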